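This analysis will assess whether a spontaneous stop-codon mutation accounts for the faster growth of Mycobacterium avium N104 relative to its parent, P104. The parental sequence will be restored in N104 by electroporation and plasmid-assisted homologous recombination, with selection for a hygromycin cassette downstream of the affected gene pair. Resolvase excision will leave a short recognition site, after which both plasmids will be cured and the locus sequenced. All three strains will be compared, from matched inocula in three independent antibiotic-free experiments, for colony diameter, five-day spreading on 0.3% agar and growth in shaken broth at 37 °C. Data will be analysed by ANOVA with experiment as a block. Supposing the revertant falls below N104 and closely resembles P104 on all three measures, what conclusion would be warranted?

Allelic replacement restores the parental sequence while retaining the rest of the N104 genome, so any other differences from P104 remain. Selection, passage or the residual site could in principle slow growth. However, the cassette and plasmids will be gone, the assays are antibiotic-free, and the short site lies downstream of the gene pair. An incidental defect would also have to land at the parental level on all three measures, which is unlikely. A revertant resembling P104 would therefore warrant the conclusion that the stop-codon mutation accounts for most or all of N104's larger colonies, greater spreading and faster broth growth under these conditions.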